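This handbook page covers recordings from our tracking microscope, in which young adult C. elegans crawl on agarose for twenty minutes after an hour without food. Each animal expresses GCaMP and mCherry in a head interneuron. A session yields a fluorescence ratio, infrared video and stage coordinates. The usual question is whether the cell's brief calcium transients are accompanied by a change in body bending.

1. **Split each posture into undulation and turning before averaging anything.** With θ holding about 24 signed inter-segment angles, calculate undulation as u = (θ·e₁)e₁ + (θ·e₂)e₂ and turning as r = θ − u. One tends to grow as the other shrinks, so overall bending can conceal a real shift.

2. **Take e₁ and e₂ from one shared reference.** They are the first two principal components, or eigenworms, of pooled wild-type postures that include runs and turns. Refitting for each strain would make amplitudes incomparable.

3. **Save three values per frame.** These are U = Σ|uᵢ|, T = Σ|rᵢ| and the total, Σ|θᵢ|, which is not generally U + T. Absolute amplitudes retain changes with no preferred side or phase, which signed averages and phase tests can lose.

4. **Check that the split describes locomotion.** Expect four eigenworms to cover at least about 85% of the variance, u to form travelling waves that quicken with speed, and T to increase on curved paths. Watch the video wherever T is large, because bad midlines inflate it.

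5. **Keep forward crawling.** Reversals and pauses can bring large calcium signals of their own, so they get separate analyses.

6. **Average all three values around calcium peaks.** Begin by comparing windows of one to two seconds, then adjust to the transient length. Do this even when whole-session correlations are near zero, since long stretches between events dilute brief effects.

7. **Run the controls.** Require agreement across animals, and repeat with time-shifted calcium and with mCherry alone. These expose chance alignment and motion artifacts.

8. **Word the conclusion narrowly.** Opposing changes indicate a single shift in bending style, as U and T are already inversely related. They cannot tell command from feedback. If both are flat, report that. Neural support for this procedure comes from just one cell in food-deprived worms on agarose, so always perform steps 4 and 7, and revalidate for swimmers or severely uncoordinated strains.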